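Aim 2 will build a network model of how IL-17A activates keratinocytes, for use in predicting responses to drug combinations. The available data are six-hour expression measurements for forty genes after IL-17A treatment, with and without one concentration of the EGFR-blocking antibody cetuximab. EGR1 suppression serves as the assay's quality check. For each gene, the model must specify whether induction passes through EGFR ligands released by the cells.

No EGFR link will be deleted on the strength of EGR1 suppression, since genes that saturate at lower ligand doses can remain fully induced under partial blockade.

We will obtain each gene's six-hour ligand response curve, down to baseline. Cetuximab will then be titrated against a maximally inducing challenge covering plausible autocrine exposure, and IL-17A retested at a nontoxic, sufficient concentration. For ligand-responsive genes, deletion requires both unchanged IL-17A induction and near-complete blockade of that same gene's ligand response. Where blockade is unverified, predictions will be computed with and without the link.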